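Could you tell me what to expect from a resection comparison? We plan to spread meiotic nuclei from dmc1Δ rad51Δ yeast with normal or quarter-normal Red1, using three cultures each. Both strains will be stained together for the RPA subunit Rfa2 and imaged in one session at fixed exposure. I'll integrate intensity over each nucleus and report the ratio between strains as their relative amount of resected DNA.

Most people would worry about day-to-day staining variation, but processing the strains together takes care of that.

My concern is that you are naming a total after one of its ingredients. Whatever else it contains gets credited to that ingredient, and an ordinary blank won't reveal the excess. Biochemists meet this with arginine-rich calf thymus histone, traditionally weighed out as H3. The powder can be mostly other histones, so even perfect weighing overstates the H3 dose.

Your total includes large RPA clumps in DAPI-poor regions. They also occur in rad50S cells, which cannot resect their breaks, and in your background they grow more frequent as Red1 falls. I would therefore expect your ratio to overstate resection in the low-Red1 strain, though the size of the error is unknown. That strain does have longer tracts, so a believable result won't vindicate the method.

Don't report whole-nucleus Rfa2 as resected DNA. Stain rad50S versions of both Red1 genotypes, use them to define clumps by large area and weak DAPI, and apply those cutoffs blind. Record clump frequency in at least 100 nuclei per strain, and measure chromosomal foci and tracks outside the clumps. The corrected rad50S signal should approach baseline. Since this masking is unvalidated, rest any claim about tract length on a hotspot Southern blot.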